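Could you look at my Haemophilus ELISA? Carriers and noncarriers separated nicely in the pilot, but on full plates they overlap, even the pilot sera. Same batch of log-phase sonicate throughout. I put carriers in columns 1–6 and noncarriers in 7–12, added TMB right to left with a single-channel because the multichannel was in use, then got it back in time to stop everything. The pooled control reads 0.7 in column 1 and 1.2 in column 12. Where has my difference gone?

Your difference has most likely been cancelled by unequal development time. TMB reached column 12 first and column 1 last, probably minutes later, but the multichannel stopped them almost together. The noncarriers therefore developed longest, lifting them into the carriers' range. Your pooled control shows it, with the same sample reading about 1.7 times higher on the noncarrier side.

Keep the same sonicate and repeat with these changes:

- Add TMB and stop with the multichannel, in the same direction and at the same pace. If you only have a single-channel, use it for both at timed intervals, on half a plate if necessary.
- Mix carriers and noncarriers across every plate, so that position cannot hide or create a group difference.
- Put the pooled control in left, middle and right columns, and look for agreement within about 10 to 15%.
- Include a dilution series of the pool on each plate and report relative units, which compare better between plates than raw ODs.

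Before committing all the sera, run one plate with the pool across a whole row and the pilot sera interleaved below it. A flat row and restored separation confirm the explanation. If the slope persists, check whether serum or conjugate was also added slowly, then look for uneven washing by turning the plate around in the washer. Bring reagents to room temperature and avoid stacking plates. If the row is flat and the pilot sera separate but the wider groups still overlap, that may be real, since many current noncarriers have carried Haemophilus before.

I wouldn't rescue the existing readings with a correction factor. Group and position are confounded, and controls at the two ends cannot tell you the shape of the gradient between them.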